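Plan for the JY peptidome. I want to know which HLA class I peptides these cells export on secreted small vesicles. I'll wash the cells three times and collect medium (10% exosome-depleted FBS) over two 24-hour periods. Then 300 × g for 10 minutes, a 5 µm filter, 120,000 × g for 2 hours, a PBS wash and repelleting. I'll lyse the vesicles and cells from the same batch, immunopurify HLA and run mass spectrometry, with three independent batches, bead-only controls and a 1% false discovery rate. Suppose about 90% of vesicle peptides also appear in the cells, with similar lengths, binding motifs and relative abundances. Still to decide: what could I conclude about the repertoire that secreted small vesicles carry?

There is nothing between the 5 µm filter and the ultracentrifuge. The 300 × g spin removes intact cells, but apoptotic bodies of roughly 1–5 µm, large microvesicles and membrane fragments can pass the filter. All will pellet at 120,000 × g, and again after the PBS wash.

Would there be enough to matter? Even healthy JY cultures usually contain a few percent dead cells, and washing at the start does not remove those that die during collection. A cell carries far more HLA than the small vesicles it releases in a day, which as a rough guess hold a percent or so of its total. Fragments from a few percent of the cells could therefore supply as much HLA as the small vesicles, or more.

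The bias also points straight towards the supposed result. Debris carries the cell's own HLA–peptide complexes, so it would give high overlap, the same lengths and motifs, and similar abundances, diluting any distinct vesicle repertoire. Bead-only controls and the false discovery rate cannot expose this, because these are real ligands, correctly identified. Three batches would simply reproduce the mixture.

I could conclude that the total pelletable material in the medium has a repertoire much like that of the cells. Small vesicles may well share it, but this preparation cannot establish that, and I could not call the remaining 10% vesicle-specific, since incomplete mass spectrometry sampling can give that much mismatch.

I'll add spins at 2,000 × g and 10,000 × g and a 0.22 µm filter, then purify by density gradient. I'll record viability at each harvest, check particle size, and blot for CD81 and TSG101, with calnexin and histones as contamination markers. If the similarity persists in that cleaner fraction, I can attribute it to small vesicles.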